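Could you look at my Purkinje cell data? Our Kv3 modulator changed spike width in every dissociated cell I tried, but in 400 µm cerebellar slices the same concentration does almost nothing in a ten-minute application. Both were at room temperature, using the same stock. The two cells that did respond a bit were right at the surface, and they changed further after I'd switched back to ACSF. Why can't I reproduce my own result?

From your description, the compound most likely isn't reaching the deeper cells in ten minutes. A dissociated cell sees the bath concentration almost immediately, whereas a slice can soak up a lipophilic drug and slow its advance considerably. In thick slices at room temperature, some channel drugs need an hour or more to approach their full effect, even with fast bath exchange. Responses confined to the surface fit that, and the continued change in ACSF suggests that retained compound was still reaching its target. Your original result may be perfectly sound.

There are three possibilities worth considering, in this order:

- Slow penetration is much the likeliest. Cut 200 to 250 µm slices and apply for 30 to 45 minutes, longer if the effect is still growing, or preincubate for at least an hour and keep the drug in the recording solution.
- Tubing may be absorbing the compound and releasing it during washout. Use a glass reservoir and short PTFE lines, with as little silicone as possible. To check, collect solution at the chamber inlet early in an application and try it on dissociated cells.
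- Kv3 modulation may have less effect on spike width in intact cells, where dendritic load and other currents also shape repolarization. I'd pursue this only if long exposure fails, by testing the compound on potassium currents in outside-out patches pulled from slice neurons.

The quickest useful experiment is to preincubate thin slices for one to two hours in your usual concentration, with sister slices in matched vehicle. Interleave the recordings, note each cell's depth, and compare half-width at the same firing rate and time after break-in. An effect in deeper cells would confirm that exposure was the problem. Also run a vehicle recording as long as your drug recordings, because rising series resistance broadens recorded spikes and could mimic a change that continues through washout.

The time needed varies between compounds, so measure it before fixing a protocol. In a few cells at your usual depth, slice thickness, temperature and flow, follow the potassium current itself, or half-width if you can't clamp it well. Take future measurements once the effect has leveled off.

If preincubation gives only a partial effect, try three times the concentration, provided it stays dissolved and DMSO remains around 0.1% or less. Don't rely on reversal as your control, since washout may take longer than the cell lasts.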